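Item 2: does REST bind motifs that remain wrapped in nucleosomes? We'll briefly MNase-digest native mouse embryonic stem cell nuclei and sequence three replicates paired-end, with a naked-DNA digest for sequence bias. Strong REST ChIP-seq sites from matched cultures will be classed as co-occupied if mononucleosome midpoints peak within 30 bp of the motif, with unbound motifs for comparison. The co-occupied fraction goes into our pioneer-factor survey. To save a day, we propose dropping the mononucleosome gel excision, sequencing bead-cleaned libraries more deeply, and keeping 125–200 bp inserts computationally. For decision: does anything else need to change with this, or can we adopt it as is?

Paired-end sequencing measures each insert's length, so a 125–200 bp filter selects essentially what a gel slice would. Deeper sequencing compensates for discarded reads. The shortcut itself loses little, but both methods identify a nucleosome solely by the length of DNA protected.

Suppose many strong REST sites show midpoints centred on the motif. MNase sequence preference could produce this, but the naked-DNA digest addresses it, and unbound motifs reveal any tendency of the sequence to position nucleosomes. Neither control contains bound REST. REST occupies a long motif and recruits large corepressor assemblies, and under brief digestion of native nuclei, such a complex with incompletely trimmed flanks could leave fragments of nucleosomal length without any histones, though findings on this are mixed across laboratories. Those fragments would be centred on the motif and specific to bound sites, exactly the pattern scored as co-occupancy. Light digestion also favours release from accessible chromatin, potentially amplifying them.

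A mixed population could give the same result. REST might bind exposed DNA in some cells while a nucleosome covers the motif in others. Choosing strong peaks and matched cultures does not establish that both occupy the same molecule.

Conversely, suppose few centred fragments appear. Overdigestion could have destroyed fragile nucleosomes, but the brief digest makes that less likely, and well-recovered flanking nucleosomes would argue against inadequate depth. The greater risk is therefore a false positive that enters the survey as pioneer activity. Retaining the gel would not prevent it, and neither would more reads.

Drop the gel, but add one requirement before reporting co-occupancy: sequential immunoprecipitation of similarly digested chromatin for REST and then histone H3, with an IgG second step defining background and crosslinking to preserve the complexes. Sites where motif-centred, nucleosome-length fragments are enriched through both steps can count towards the co-occupied fraction. Where REST recovers those fragments but a working H3 step does not, exclude the sites as probable non-histone protection, and leave those with inadequate recovery unresolved. The fraction based on midpoints alone should stay out of the survey.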